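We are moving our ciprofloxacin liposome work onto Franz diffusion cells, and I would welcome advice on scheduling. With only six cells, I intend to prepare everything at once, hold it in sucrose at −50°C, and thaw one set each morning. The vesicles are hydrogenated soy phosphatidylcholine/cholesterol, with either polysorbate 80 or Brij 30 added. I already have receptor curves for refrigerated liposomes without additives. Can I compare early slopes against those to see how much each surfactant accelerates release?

Test-freeze both mixtures before committing the batch. Your polysorbate 80 arm will probably thaw as agglomerated lipid, sucrose notwithstanding, so plan to replace it with polysorbate 20. Brij 30 should stay dispersed. Use 12.5 mg/mL drug and 90 mg/mL sucrose, equilibrate for thirty minutes, and freeze. Storage aside, freezing at −50°C works, though liquid nitrogen can give less variable leakage. Discard conditions that form deposits or grow cloudier within half an hour of thawing.

Your slope comparison would mix two opposing effects. A compatible surfactant mainly frees a portion of drug during freeze-thaw, steepening the early curve. Meanwhile, freezing crystallizes what stays inside, cutting its release rate by about half.

Add a frozen arm without surfactant, and call its percent release F(t). Each morning, measure percent free drug, B, before loading the cells. Overlay your results on B + (1 − B/100) × F(t), running free ciprofloxacin to account for membrane delay. A match indicates a burst without acceleration. Keep an unfrozen arm as well, since the size of the slowdown rests on few replicates.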